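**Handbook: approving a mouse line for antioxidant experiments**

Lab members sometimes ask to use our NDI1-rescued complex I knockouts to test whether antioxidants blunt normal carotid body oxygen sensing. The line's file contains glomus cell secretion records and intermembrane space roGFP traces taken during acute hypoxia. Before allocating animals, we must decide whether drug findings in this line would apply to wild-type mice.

1. Require matrix roGFP recordings before approval. NDI1 faces the matrix and can reverse its usual hypoxic decrease in reactive oxygen species (ROS), while the traces on file look normal. An antioxidant might therefore act on a source that wild-type mice lack.

2. Include wild types and knockouts, both with and without NDI1. The reversal occurs even beside functional complex I, so transgenic wild types cannot define normal.

3. Exclude coexpressed GFP, because it distorts the ratio.

4. Record continuously, subtract background, and calculate hypoxic F400/F484 minus resting F400/F484. A positive difference means oxidation. Check recovery and the response to 0.1 mM hydrogen peroxide to guard against drift or an unresponsive probe.

5. Decline the line as a wild-type substitute if only NDI1 carriers show reversible matrix oxidation, because their ROS is distributed differently. Base this decision on our own recordings, as existing evidence is modest.

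6. Run the decisive antioxidant tests in wild types. NDI1 also restores NADH signaling, so recovered secretion does not prove dependence on ROS.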